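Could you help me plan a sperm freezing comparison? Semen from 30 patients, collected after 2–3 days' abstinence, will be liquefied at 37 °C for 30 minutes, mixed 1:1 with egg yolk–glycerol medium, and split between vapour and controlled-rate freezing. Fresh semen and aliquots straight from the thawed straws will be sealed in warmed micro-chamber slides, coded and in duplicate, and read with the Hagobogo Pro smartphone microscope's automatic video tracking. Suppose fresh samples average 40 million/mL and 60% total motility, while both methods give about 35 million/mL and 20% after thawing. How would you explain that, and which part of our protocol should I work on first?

Following the cell numbers, mixing 1:1 should take 40 million/mL down to 20. Freezing immobilises sperm but cannot add any, so 35 million/mL leaves about 15 million unexplained. Evaporation or settling would need to concentrate the samples by 75%, which is implausible with mixed aliquots in sealed chambers. An automatic dilution correction would explain it, so check that setting, although you describe none.

The likelier source is the egg yolk. Its granules and globules can resemble sperm heads to phone optics, and would be scored as immotile cells. They are absent from fresh semen and common to both freezing arms, so coding and duplicates would not expose them.

Your motile concentration is 20% of 35, or 7 million/mL. Against a true total of 20 million/mL, that is roughly 35% motility. You would be recovering about 58% of the 12 million/mL motile sperm frozen, which is ordinary survival.

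I would therefore work on the counting first, since debris is probably exaggerating real freezing damage. Read medium mixed 1:1 with sperm-free seminal plasma, and read diluted semen before freezing. Then compare the freezing methods by manual phase-contrast counts of cells with tails, using motile concentration recovered as the endpoint.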